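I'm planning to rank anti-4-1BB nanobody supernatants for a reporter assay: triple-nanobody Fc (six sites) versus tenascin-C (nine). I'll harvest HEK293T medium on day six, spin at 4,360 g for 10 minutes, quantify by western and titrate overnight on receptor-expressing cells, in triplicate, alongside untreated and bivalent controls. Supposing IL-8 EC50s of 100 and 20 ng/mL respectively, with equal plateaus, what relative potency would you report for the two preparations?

An EC50 ratio works best for well-quantified, soluble proteins giving parallel curves, so the question is whether your supernatants behave that way.

Western quantification assumes comparable detection and transfer. That is reasonable with a shared tag and a standard in the linear range, allowing for different chain masses. Errors of roughly twofold could blur the ratio, but are unlikely to erase fivefold.

The method also assumes a defined molecular species. Your spin removes cells but leaves soluble aggregates, which can activate 4-1BB by clustering it. These would count towards a preparation's activity, though, so size exclusion is only needed before attributing the advantage to valency.

Finally, mass units can mislead across formats. Assuming you mean the short tenascin-C trimerisation domain, three chains of roughly 50 kDa and two Fc-fusion chains of roughly 75 kDa both total about 150 kDa, so the molar ratio barely differs.

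I would report the tenascin-C preparation as about fivefold more potent than the Fc preparation by western-estimated mass (20 versus 100 ng/mL, or roughly 0.13 versus 0.67 nM), with equal maximal response. With similar slopes, that ratio applies across the curve. Per nominal binding site, the advantage is about threefold.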